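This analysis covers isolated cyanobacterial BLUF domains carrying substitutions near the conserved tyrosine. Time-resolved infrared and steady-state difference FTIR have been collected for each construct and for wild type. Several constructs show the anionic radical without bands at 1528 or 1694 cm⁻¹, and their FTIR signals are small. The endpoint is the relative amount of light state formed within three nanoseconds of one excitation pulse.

We will rank constructs directly from the transient spectra. Such data can understate enzyme activity under continuous light, where rare conversions accumulate and protein already active in darkness also contributes. Our endpoint is conversion per pulse, which is exactly what the transients measure, so no turnover assay is needed.

Each late 1694 cm⁻¹ amplitude will be divided by the initial flavin bleach and expressed relative to wild type. Constructs lacking the band will be reported as forming no detectable light state per excitation, with an upper bound set by baseline noise.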